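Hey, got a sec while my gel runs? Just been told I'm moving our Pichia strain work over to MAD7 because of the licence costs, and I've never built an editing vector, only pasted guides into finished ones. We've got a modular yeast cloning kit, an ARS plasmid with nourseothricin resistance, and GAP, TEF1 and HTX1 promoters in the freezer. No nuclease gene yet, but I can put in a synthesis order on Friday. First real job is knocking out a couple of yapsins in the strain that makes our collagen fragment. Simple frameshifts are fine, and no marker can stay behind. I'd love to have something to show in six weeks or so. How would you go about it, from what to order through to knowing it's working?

I'd build one ARS plasmid with bidirectional HTX1 driving MAD7 on one side and the guide on the other. Six weeks is realistic for single knockouts, though tight for a double.

- On Friday, order MAD7 with the C-terminal nuclear localisation signal from Pichia Set7, your kit's overhangs and no internal assembly sites. The usual SV40 signal tends to leave MAD7 barely editing here.
- Copy a human-codon sequence validated with Set7, with vendor optimisation off, since synonymous versions can differ severalfold. Failing that, use the developer's E. coli version. Pichia codons can fail outright with Set7.
- Also order a guide cassette with the MAD7 direct repeat before a spacer dropout, all flanked by hammerhead and HDV ribozymes. Give each side a terminator.
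- Choose four to six 21 nt spacers early in each yapsin, just downstream of TTTV PAMs, as many MAD7 guides fail. Include an ADE2 guide, since red colonies reveal editing and test your construct.
- Around week three, assemble and sequence the whole plasmid. Electroporate 100 to 500 ng, recover for two to three hours, and plate on YPD with 100 µg/mL nourseothricin, alongside a no-guide control.
- Restreak and sequence eight colonies per guide. Passage frameshift clones twice without drug, confirm sensitivity, then repeat for the second yapsin and compare collagen degradation with the parent.

If editing is weak, grow longer under selection and try another signal and coding sequence pairing, as the best may vary between vectors. Then try GAP for MAD7 and TEF1 for the guide. A ku70 host will need a repair donor. Have someone check MAD7's current commercial terms before you order, too.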